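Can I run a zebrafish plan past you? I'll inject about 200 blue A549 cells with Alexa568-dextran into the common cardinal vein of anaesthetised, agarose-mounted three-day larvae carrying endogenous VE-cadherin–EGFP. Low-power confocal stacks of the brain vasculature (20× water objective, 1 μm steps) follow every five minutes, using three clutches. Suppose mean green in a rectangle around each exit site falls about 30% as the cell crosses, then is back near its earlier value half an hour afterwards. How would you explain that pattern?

If this misled you across all three clutches, the likely weak step would be treating rectangle brightness as junctional VE-cadherin. Bleaching could dim it, but bleaching accumulates across the imaged field. It wouldn't produce a 30% dip timed to each crossing and then reverse under continued imaging. Drift would likewise affect neighbouring vessels, and stacks at 1 μm steps tolerate modest axial movement.

The tumour cell could also push the wall out of your rectangle or shadow it. That would have to remove nearly a third of the signal, which is a lot for one unpigmented cell if the rectangle encloses the vessel wall. The cell will probably also still be beside the vessel when the signal returns. You can check both concerns in your existing stacks, using the dextran outline and adjacent junctions.

I would read the pattern as a local, reversible loss of VE-cadherin from the exit site, consistent with junctions loosening as the cell crosses and reassembling within about half an hour. At this resolution, you can't tell whether the protein moves aside or is internalised and replaced.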